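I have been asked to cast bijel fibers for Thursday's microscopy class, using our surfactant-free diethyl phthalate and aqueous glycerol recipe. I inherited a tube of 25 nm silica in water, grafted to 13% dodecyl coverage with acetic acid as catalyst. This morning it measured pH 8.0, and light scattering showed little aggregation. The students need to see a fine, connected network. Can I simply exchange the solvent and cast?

I first ask what state the particles will carry into the alcohol. Acid-grafted silica that has only had three water washes sits near pH 3, and its low ionization can leave domains about ten times coarser despite an ordinary contact angle. My tube reads 8.0, which is just where I would want 13% dodecyl particles. There is nothing to correct, so I will go straight ahead.

I will centrifuge and redisperse twice in 2-propanol, ending at 30–40 wt% solids, and make sure the particles are still well dispersed. Then I will mix the precursor with 16 wt% particles, using about 43% 2-propanol, 21% diethyl phthalate and 36% aqueous glycerol (30 wt%) by volume. The alcohol arriving with the particles counts toward that total.

After extruding into toluene, I will take my normal confocal scan across a whole fiber. I want to know that the middle is as suitable for the class as the rim.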